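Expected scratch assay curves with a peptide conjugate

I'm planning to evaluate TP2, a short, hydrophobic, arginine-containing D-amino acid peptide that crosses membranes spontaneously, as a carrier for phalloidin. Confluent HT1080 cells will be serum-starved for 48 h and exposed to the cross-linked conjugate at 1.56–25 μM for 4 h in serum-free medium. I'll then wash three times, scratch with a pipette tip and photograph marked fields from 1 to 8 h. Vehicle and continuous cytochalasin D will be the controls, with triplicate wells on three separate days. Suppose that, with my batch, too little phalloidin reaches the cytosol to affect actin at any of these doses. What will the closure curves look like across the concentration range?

With too little phalloidin in the cytosol to affect actin, any dose-dependent slowing would have to come from something else in the treatment. The main candidate is the carrier itself. Hydrophobic, cationic peptides can damage membranes, a D-amino acid peptide will resist degradation, and starved cells in serum-free medium have no albumin to soak it up. If the conjugate killed or loosened an appreciable share of the cells, you would see slower closure that looked like successful delivery.

That seems unlikely to be large here. TP2 is short and only modestly charged, and its useful property is crossing bilayers with little permeabilisation, unlike strongly amphipathic lytic peptides. Attaching phalloidin could alter its behaviour, but there is no particular reason to expect it to become lytic at 25 μM or below. You also wash off the free conjugate before scratching, so an effect would need to persist through the following hours. If any injury appears, it should be mild and confined to the top dose, and a dye-exclusion check after washing would reveal it.

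Solvent carryover is the other possibility, but it would only matter if a dilute stock pushed something like DMSO well above roughly 1%. With a concentrated stock and your vehicle matched to it, this should be negligible. Starvation may reduce migration somewhat, but it affects all wells alike, and HT1080 cells should still move measurably in eight hours.

You should see closure curves that essentially overlap the vehicle curve from 1.56 to 25 μM, with gaps narrowing steadily and no consistent ordering by dose. They need not close completely by eight hours. Continuous cytochalasin D should keep the gap largely open, showing that the assay can detect actin inhibition. Closure plotted against conjugate concentration will be approximately flat, correctly indicating that this batch delivers too little phalloidin to act.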